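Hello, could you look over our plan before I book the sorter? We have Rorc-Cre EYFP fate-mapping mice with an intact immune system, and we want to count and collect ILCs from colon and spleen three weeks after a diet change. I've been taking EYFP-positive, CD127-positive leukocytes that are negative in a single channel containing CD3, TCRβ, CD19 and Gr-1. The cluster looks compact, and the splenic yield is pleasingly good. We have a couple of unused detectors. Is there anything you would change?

Use one of those detectors for CD5, and exclude the positive cells before calling anything an ILC. EYFP labels αβ T cells as well, and they are so plentiful that the few which shed surface CD3 and TCRβ can account for around half of your cluster or considerably more. A compact shape and CD127 expression cannot distinguish them. CD5 can, because it stays high when the receptor goes down.

Here is the plan I would follow.

1. Keep CD3 and TCRβ in the stain, and put CD5 on its own, since dim cells are hard to resolve in a crowded dump. Prepare a CD5 fluorescence-minus-one control for each tissue.
2. Select live singlets that are CD45-positive, negative for lineage markers, CD3 and TCRβ, and EYFP-positive.
3. Plot CD5 for those cells. Draw the boundary using the control and the sample's own T cells, and collect the negative side as ILCs.
4. Record the CD5-positive fraction, f, for every organ from every mouse. Your corrected frequency is the apparent frequency × (1 − f). Tissue and diet could both alter f, so never reuse a value.
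5. Collect the CD5-positive side too. Run quantitative PCR for Trac and Trdc on both fractions, alongside αβ T cells, γδ T cells and a non-T-cell control. Abundant Trac in the discarded cells supports T cell identity, although it does not prove rearrangement. If you have RAG-deficient reporter mice, their gate should lack CD5-positive cells and resemble your retained population.
6. Include the CD5 plots in your figures. Describe earlier runs by their markers, noting that they may contain many T cells.

The validation is worth doing because this approach has been examined in only a few mice. Finally, your cleaned population will still include former RORγt expressers, so stain a fixed aliquot for RORγt if you want to report current ILC3s.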